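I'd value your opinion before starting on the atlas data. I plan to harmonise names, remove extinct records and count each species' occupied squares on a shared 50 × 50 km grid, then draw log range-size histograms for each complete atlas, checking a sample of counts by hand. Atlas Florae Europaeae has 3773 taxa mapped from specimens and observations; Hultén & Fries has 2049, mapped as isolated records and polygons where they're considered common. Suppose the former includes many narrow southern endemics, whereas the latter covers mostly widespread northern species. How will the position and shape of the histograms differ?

If I imagine these histograms misleading me even though the names and hand counts were right, I end up at the maps themselves. A polygon fills every square inside it, whereas a record-based map leaves unsurveyed or unsuitable squares empty. Recounting would faithfully reproduce that difference. It would tend to raise Hultén & Fries counts for common species and depress Atlas Florae Europaeae counts in poorly recorded regions.

Could that create the whole contrast? As a rough allowance, a twofold difference in occupancy moves a species 0.3 units on a log10 axis. A narrow endemic occupying perhaps five squares and a widespread northern species occupying a thousand are more than two units apart. Polygons are also drawn where a species is common, so many of their 50 km squares really will be occupied. I would expect mapping method to sharpen the upper peak and widen the gap, but to remain secondary to species composition.

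I also wonder about the grid boundary, since Hultén & Fries maps extend beyond Europe. Provided the shared grid covers the same area for both, this causes no mismatch. It does cap range size, so widespread species will bunch near the maximum, while species barely entering the area will appear rare.

I therefore expect the Hultén & Fries histogram to lie well to the right, with a higher median, a peak at large ranges and a tail towards small ones, making it left-skewed on the log scale. Atlas Florae Europaeae should be broader and flatter, with a lower median, much more weight at one to a few tens of squares, and less left skew. I would go ahead, using identical bins and plotting proportions because the taxon totals differ.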